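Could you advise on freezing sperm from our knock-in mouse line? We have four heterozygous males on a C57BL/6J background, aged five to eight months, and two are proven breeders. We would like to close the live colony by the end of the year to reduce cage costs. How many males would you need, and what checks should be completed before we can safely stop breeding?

I'd freeze sperm from both proven males now and keep the other two as backups until recovery is confirmed. Their ages are fine, and two good males usually give 20 or more straws. Reconfirm their genotypes, separate them from females for about a week, and ask the facility to freeze each separately, since one may perform poorly. Save tissue from both.

The essential check is recovery from a thawed straw. Ask for post-thaw motility, IVF with C57BL/6J oocytes, and embryo transfer through to live, genotyped pups. About half should carry the knock-in. Genotyping blastocysts is cheaper, but I'd want pups before closing a unique line. Frozen B6J sperm fertilizes poorly with older methods, so use a facility running the CARD protocol or an equivalent, with methyl-beta-cyclodextrin and reduced glutathione.

Book now and allow about three months. Collection is normally terminal, so set up matings first and keep a couple of breeding cages until the results arrive. If fertilization is poor, freeze the backups or bank embryos, which is also the better option if you need homozygotes back quickly.

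Before closing, split the straws between two liquid nitrogen tanks, ideally at different sites, and file the genotyping protocol and health report with them. MMRRC or EMMA may archive the line at little or no cost if you're willing to share it.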